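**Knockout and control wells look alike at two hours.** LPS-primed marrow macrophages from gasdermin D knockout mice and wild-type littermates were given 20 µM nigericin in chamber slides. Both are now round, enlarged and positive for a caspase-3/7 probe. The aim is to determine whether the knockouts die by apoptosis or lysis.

**Likely cause:** Nigericin can swell these knockouts despite active apoptotic caspases, probably osmotically. The probe cannot decide the matter, because pyroptotic cells also activate it.

**Fix:** Repeat with 5 mM ATP, imaging the probe and propidium iodide every few minutes. Score apoptosis when cells shrink, fragment and turn probe-positive clearly before dye entry. Score primary lysis when they swell and both signals coincide, as in wild-type cells. Ignore transient blebs, and include an NLRP3-inhibited ATP control.

**Check:** Results differ among laboratories, so run both triggers side by side.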